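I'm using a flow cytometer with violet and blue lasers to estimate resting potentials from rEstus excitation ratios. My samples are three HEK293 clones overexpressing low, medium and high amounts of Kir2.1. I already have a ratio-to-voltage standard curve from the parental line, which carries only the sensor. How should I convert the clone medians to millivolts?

Each clone needs its own curve. Kir2.1 compresses the rEstus response and pushes its midpoint positive, and taking a ratio does not cancel this. Suppression requires no current and grows with channel abundance, so the parental curve would confuse expression differences with voltage differences.

On a microscope, clamp each clone from −120 to +80 mV while recording ratios. Use those curves to convert ratios from intact cells on that same microscope, since cytometer optics differ. To stay with cytometry, try rEstus2s-A79W, first confirming under clamp that all lines share one curve.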